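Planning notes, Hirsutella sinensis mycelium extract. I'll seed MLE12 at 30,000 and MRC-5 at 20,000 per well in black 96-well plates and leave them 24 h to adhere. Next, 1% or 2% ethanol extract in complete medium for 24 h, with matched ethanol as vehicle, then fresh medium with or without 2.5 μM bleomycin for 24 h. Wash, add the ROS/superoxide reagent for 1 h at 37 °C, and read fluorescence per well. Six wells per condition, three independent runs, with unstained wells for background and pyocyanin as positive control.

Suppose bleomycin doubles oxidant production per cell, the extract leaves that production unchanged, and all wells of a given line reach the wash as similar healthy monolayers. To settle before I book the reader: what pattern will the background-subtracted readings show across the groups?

Fluorescence per well reflects oxidant production per cell multiplied by the number of cells retaining the probe. An extract that killed cells could therefore mimic an antioxidant, but erasing a twofold rise would require losing about half of them. Here all wells of a line reach the wash as similar healthy monolayers, so that explanation does not apply, and there is little reason to expect selective detachment during the wash.

The extract could also fluoresce, quench the dye or scavenge oxidants directly. However, it is removed 24 hours before staining and the cells are washed again, so too little should remain to matter. Any lasting ethanol effect is shared by the matched vehicle wells.

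Within each line, the readings should therefore fall into two levels. Vehicle and extract wells without bleomycin will share the baseline, while all bleomycin wells will read about twice that, with neither 1% nor 2% extract lowering the signal relative to its matched vehicle. The rise may be somewhat under twofold because unstained blanks do not remove the probe's own background fluorescence. Pyocyanin should give a clear increase, and absolute values may differ between MLE12 and MRC-5.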